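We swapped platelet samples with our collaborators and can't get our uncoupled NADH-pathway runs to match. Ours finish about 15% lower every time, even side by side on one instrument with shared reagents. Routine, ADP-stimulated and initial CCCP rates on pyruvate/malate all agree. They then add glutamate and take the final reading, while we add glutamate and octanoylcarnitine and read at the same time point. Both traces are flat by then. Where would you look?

I would look at the octanoylcarnitine, which is probably inhibiting uncoupled respiration in your platelets. It is the only stated difference between the protocols, and everything agrees until it goes in. An extra substrate does not always raise flux. Fat oxidation adds little when the NADH pathway is already well supplied, so any inhibition by the acylcarnitine shows up as a net loss, particularly if you use around 0.5 mM. A flat trace only shows that the rate has settled.

To check, split one preparation between two chambers and take both through CCCP and glutamate to a stable plateau. Add your usual octanoylcarnitine to one and an equal volume of its vehicle to the other, then read at the same time. A drop of about 15% with octanoylcarnitine alone accounts for the discrepancy. You can then titrate it into the control chamber in 25 to 50 µM steps, which confirms the effect and shows what dose is tolerated. Repeat with another donor, swapping chambers.

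If the vehicle also lowers flux, suspect the solvent or a syringe carrying rotenone or antimycin, and try a clean, dedicated one. If only the octanoylcarnitine does, test a fresh, pH-checked stock from another lot to separate a bad solution from an effect of the compound. Sharing reagents has not tested this, since your collaborators never add it. Should the drop persist, repeat with CCCP titrated last, as recovery would suggest that the addition had shifted the uncoupler optimum.

For the comparison, both labs should read after glutamate and before any octanoylcarnitine. That is also the correct state for NADH-pathway capacity, because fat oxidation feeds in additional electrons through the electron-transferring flavoprotein. If you need a fat-supported rate, measure it separately with ADP, 0.1 mM malate and the lowest saturating acylcarnitine dose.

Your existing runs can still be compared at the pyruvate/malate CCCP step, or after glutamate wherever you recorded a plateau. I would not scale them up by 15%, since the effect may vary between donors.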